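A fluorescent reporter for the protein αSMA is meant to identify activated fibroblasts in injured mouse hearts. Early on it misses most of them, probably because it lags, so the "negative" fraction contains activated cells and differences shrink.

Similarly, electroporation delivers a gene to only some mast cells in a well. The rest secrete normally, muting the gene's effect on total secretion. In each case, incomplete coverage leaves a supposedly pure group mixed.

**Exercise**

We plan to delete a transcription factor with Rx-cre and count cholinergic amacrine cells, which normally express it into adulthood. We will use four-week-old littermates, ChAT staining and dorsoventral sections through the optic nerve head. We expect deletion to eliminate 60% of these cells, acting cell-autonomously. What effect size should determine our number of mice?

**Solution**

The "knockout" group may be mixed too. Unrecombined cells correspond to the missed fibroblasts and untransfected mast cells. Observed loss is roughly true loss times the fraction recombined, so if half recombine, 60% becomes 30%, and a study sized for 60% is underpowered.

Here, location offers a remedy. Rx-cre can delete fully in nasal retina, which dorsoventral sections miss, and mosaically elsewhere. Evidence is limited, so first map the protein in wholemounts, marking orientation before enucleation and recording left or right. If your map agrees, section nasotemporally, match control fields by region and eccentricity, and use 60% for the nasal comparison alone. Report temporal fields separately, and co-stain surviving cells for the factor to identify escapers.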